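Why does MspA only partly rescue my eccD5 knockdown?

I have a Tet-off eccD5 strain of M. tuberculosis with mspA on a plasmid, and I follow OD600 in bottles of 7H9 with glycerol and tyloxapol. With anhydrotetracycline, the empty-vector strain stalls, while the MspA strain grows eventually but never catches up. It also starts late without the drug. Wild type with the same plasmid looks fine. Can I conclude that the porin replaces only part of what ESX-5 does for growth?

Best answer: First repeat the curves in base mixed from individual ingredients, adding neither copper nor zinc. The roughly 4 µM of each in 7H9 can separately inhibit an MspA-expressing knockdown, so dropping copper alone won't do. Iron is tolerated, and 40 mg/L ferric ammonium citrate can stay.

Your late start without drug fits this sensitivity, which wild type with MspA does not share. Run every control in the new medium and judge rescue there. The evidence comes from one strain, so confirm by adding each metal back separately.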